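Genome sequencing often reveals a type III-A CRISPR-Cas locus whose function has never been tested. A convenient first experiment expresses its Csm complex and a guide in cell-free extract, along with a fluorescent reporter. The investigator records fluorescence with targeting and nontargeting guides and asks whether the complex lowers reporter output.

Start the reaction with every plasmid present. Although expressing the effector beforehand improves repression by Cascade, it can eliminate repression by Csm and make a functional system appear dead. Include several targets early in the transcript, since late sites may also hide activity. Subtract the mix-only background from both endpoint signals, then divide targeting by nontargeting. A ratio near one is inconclusive. These defaults rest on limited evidence, and the timing effect is unexplained. Before adopting a head start, test a working guide on both schedules, each with its own nontargeting control.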